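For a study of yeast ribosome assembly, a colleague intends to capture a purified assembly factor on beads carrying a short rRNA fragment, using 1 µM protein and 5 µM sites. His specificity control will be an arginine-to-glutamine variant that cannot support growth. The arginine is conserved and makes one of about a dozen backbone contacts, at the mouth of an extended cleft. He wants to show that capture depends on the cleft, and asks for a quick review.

Pulldown bands become insensitive to affinity when the reagents are far above the dissociation constant, Kd. The fraction of protein in complex is [S − sqrt(S² − 4PR)] / (2P), with P the total protein, R the total RNA sites and S = P + R + Kd. In his mixture, weakening Kd from 30 nM to 300 nM would only lower that fraction from about 99% to 93% before the washes.

The weak point of the plan is thus its reliance on one substitution to empty a lane. The isolated helicase domain of human UPF1 can lose a comparable arginine, in R843C, and still be recovered almost normally, presumably because the rest of its channel keeps hold of the RNA. That mutation has a strong cellular effect too, so failure to support growth is no assurance of a blank lane. The yeast factor might well follow suit, and a nearly full band is the prediction to begin with. Experience with the UPF1 mutant is not uniform across laboratories, however, and he needs a pilot of his own.

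He should set up four tubes, containing wild type or variant with either RNA-loaded or bare beads. The fragment, buffer, concentrations and washes should be those of the real experiment. He should then run a known share of each input beside its eluate, quantify the bands within the detector's linear range, and calculate the proportion recovered.

If wild type is captured and the variant matches bare beads, he has his control. If both proteins are recovered similarly and above background, binding is largely retained in this assay, which would be no reason to dismiss the capture as an artefact. Any statement about their relative affinities would then require Kd values from gel-shift titration or biolayer interferometry.

I recommend running the four tubes first, and approving the variant as a negative control only if it falls to the bare-bead level.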